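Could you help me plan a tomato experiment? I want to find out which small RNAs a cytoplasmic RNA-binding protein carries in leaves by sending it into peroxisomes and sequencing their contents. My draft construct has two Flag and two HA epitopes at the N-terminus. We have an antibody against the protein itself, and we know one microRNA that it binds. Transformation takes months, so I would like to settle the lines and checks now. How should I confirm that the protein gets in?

Make delivery of your known microRNA the test of import, and expect little from the protein band. An HA fusion can carry RNA in efficiently and be abundant in total extract while remaining almost invisible in purified peroxisomes. Your own antibody may do no better. Protein levels there reflect survival and retention as well as entry, although neither degradation nor export has been shown to be responsible.

1. Build matched lines with and without an exposed targeting signal at the very C-terminus. Since you have an antibody, include an untagged version, which may be easier to detect inside. Without one, a minimal tag would be the sensible precaution.
2. Isolate peroxisomes from the lines side by side, starting with about 20 grams of fresh, never frozen, leaves per sample. Recover both RNA and protein, and save total extract.
3. Run separate blots for the fusion and for hydroxypyruvate reductase, a peroxisomal marker. Give the fusion blot more peroxisomal protein, find the amount with a loading series, and state both loads.
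4. Measure the microRNA across biological replicates. This is the deciding step: it should reach peroxisomes only when the signal is present. Confirm that both lines contain it in total extract and yield similar amounts of marker.
5. Keep any line that delivers the microRNA, however weak its band. If you see neither RNA nor protein, import is unproven, and the C-terminus may be buried.
6. Compare the sequenced cargo with an immunoprecipitate of the untargeted protein bearing the same tag. Extra RNAs may be real, probably because cargo builds up and stays enclosed after release. Check by immunoblot or mass spectrometry that other RNA-binding proteins did not bring them in.

The evidence comes from limited work in Arabidopsis, so these controls must validate your tomato fusion. The cargo has to survive inside, and its abundance gives neither binding affinity nor the fraction of protein imported.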